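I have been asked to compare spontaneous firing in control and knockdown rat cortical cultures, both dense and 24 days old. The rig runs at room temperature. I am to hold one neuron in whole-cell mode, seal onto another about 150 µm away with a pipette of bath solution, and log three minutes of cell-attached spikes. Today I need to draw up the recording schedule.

I cannot start logging as soon as the seal holds. Approaching and sealing mechanically launch a calcium wave, and neighbors that join it stay more excitable for minutes, so I would partly be counting spikes I had caused. Bath solution in the pipette does not prevent this, and input resistance will not reveal it.

I will note the last seal time and wait 10 minutes, never under 5, before collecting anything from either cell, cell-attached spikes included. Any further approach, even a failed one, restarts my timer. Both groups get the same delay.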